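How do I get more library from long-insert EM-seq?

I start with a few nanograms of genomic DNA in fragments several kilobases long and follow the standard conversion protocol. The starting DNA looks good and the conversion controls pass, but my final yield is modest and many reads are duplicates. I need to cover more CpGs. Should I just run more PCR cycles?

More cycles will recopy the same molecules. You are probably losing long strands while denaturing at 85 °C in 20% formamide, so switch to 80 °C and roughly 67%.

Following protection and bead cleanup, collect everything in 6.6 µL. Add 13.4 µL formamide, heat for ten minutes and ice it right away. Then pipette in the deamination reagents to reach 100 µL. APOBEC handles that formamide without another cleanup.

Yield should improve. Evidence for fewer duplicates is thinner, so try both versions side by side with the same DNA, cycle count and sequencing depth.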